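# Preloading activated carbon for rapid biofilm growth

## Which substrate gives the most early growth?

On new granular activated carbon fed once-through with groundwater, biofilm on preloaded carbon peaks around day eight. Sucrose then gives about five times as many attached cells as LB medium, and ten times as many as unloaded carbon.

Closed flasks of the same water point the wrong way for columns: LB gives roughly fifteen times as many total cells as sucrose, because mineral shortage limits growth on sucrose. Adding mineral salts puts sucrose about fourfold ahead. For closed batches, use sucrose with salts, or LB without them.

Flow may favour sucrose by continually delivering nitrogen and phosphorus, but this hasn't been shown. Incoming oxygen and bacteria could also matter, so calculating nutrient supply may not predict the winner.

## How do I load and run the carbon?

1. Shake washed, dried carbon in sterile sucrose solution at 5.9 g/L (2.5 g carbon/L), using 4 mL per gram, for 24 hours at room temperature and 150 rpm. Avoid acetate and glucose, which are poorly retained. Lactose stays adsorbed but gives less column biofilm than sucrose.
2. Calculate uptake as the fall in dissolved organic carbon concentration × volume ÷ dry mass. Expect about 10 mg carbon per gram.
3. Shake in sterile purified water for 24 hours, then pack and feed once-through. Upflow at 3.3 m/h with about two minutes' contact time is workable.
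4. To count attached cells, sonicate 1 g wet carbon in 10 mL water for 30 seconds, stain with SYBR Green I and use flow cytometry. Report counts per dry gram.

## What does preloading cost, and does the gain last?

Sucrose columns shed extra cells for about two weeks, with effluent counts peaking near ten times the influent's. By two months, the biofilm's cell count and community resemble those on unloaded carbon. Preloading doesn't improve organic carbon removal where little is biodegradable, and a benefit for pollutant removal isn't established. If only long-term biomass matters, skip preloading.

## Will sucrose win in my water?

The column advantage is established for the top layer of one coal-based carbon, in low-carbon groundwater with about 5 mg nitrogen and 40 µg phosphorus per litre. Poorer waters, slower flow and recirculation are untested.

Run replicate columns at your intended flow: unloaded, LB, sucrose, and sucrose with trace nitrogen and phosphorus. Count attached and effluent cells on days four and eight. If sucrose wins unaided, use it. If it needs nutrients, supplement. If it loses both ways, use LB. Without this check, choose sucrose for similar once-through columns wherever shedding is acceptable.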